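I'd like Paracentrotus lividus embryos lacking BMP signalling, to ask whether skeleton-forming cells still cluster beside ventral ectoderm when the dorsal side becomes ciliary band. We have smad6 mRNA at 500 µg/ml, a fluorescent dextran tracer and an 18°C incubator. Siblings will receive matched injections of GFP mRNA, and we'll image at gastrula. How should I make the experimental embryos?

Injection damage is the usual worry, but your GFP siblings will reveal that. I'd think harder about using an inhibitor to remove one pathway while needing its close relative intact. Inhibitors often act on chemically similar targets, and the intended one gets blamed for everything. The zinc chelator TPEN, for instance, also strips copper from cells, so a need for copper can pass for a need for zinc.

Your second target is Nodal, which specifies ventral ectoderm and is probably vulnerable because it signals through related Smads. Suppress it and you erase the tissue you meant to keep, then attribute any misplaced clusters to BMP.

Smad6 spares Nodal targets only at low doses. Below about 180 µg/ml the band marker onecut/hnf6 expands dorsally, while above about 220 it covers the ectoderm. Dilute your stock to 100, 150, 200 and 250, and keep the injection volume steady. At each dose, use in situ hybridization for ventral chordin at swimming blastula, and for dorsal msx and onecut/hnf6 at gastrula. Do your imaging at a dose that abolishes msx and preserves chordin.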